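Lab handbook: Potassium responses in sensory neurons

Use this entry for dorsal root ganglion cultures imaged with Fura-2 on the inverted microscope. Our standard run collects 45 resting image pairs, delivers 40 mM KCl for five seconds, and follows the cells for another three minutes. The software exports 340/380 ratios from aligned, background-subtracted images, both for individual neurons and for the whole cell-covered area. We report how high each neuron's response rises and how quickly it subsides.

1. Fit D(t) = a·exp(−bt) to the whole-area resting ratio, allowing either sign of b. The wavelengths can fade unequally, creating drift that survives constant subtraction and distorts recovery.

2. Use only quiet frames preceding KCl, because the closing frames often contain residual calcium.

3. Extrapolate D and multiply each neuron's ratio by D(0)/D(t), since fading acts multiplicatively. Skip this if projected drift is negligible beside your weakest response.

4. Confirm that nonresponders stay flat, because this tests the extrapolation.

5. Subtract baselines and measure peaks and decays last, so they reflect corrected values.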